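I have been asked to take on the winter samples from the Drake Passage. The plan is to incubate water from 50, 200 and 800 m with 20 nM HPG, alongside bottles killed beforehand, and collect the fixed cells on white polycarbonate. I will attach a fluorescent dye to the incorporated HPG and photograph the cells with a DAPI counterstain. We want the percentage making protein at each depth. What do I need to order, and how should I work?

Most people would embed the filters and reach for a standard azide kit, and that was my instinct too. But in Southern Ocean communities that kit finds only about half the active cells that picolyl azide with copper protectant does. Doubling the copper or azide won't rescue it. Chelation is the likely explanation, though other ingredients may matter, so I'll order the complete picolyl kit.

Each wedge gets 300 µl of mixture containing 10 µM Alexa Fluor 488 picolyl azide and 2:1 CuSO4/protectant (2 mM copper), for 30 minutes at room temperature in the dark.

I'll leave out the agarose, since embedding before clicking doubles background in aged seawater. Moving cells to glass cuts it about threefold there, so I'll dry the washed wedges face down on slides coated with 3% gelatine and peel them off. I should count before and after, and inspect the peeled membranes, because fragments could inflate my counts.

Then I'll image everything at two seconds, score at least 800 DAPI-stained cells per replicate, and set the threshold so that under 2% of killed cells pass.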